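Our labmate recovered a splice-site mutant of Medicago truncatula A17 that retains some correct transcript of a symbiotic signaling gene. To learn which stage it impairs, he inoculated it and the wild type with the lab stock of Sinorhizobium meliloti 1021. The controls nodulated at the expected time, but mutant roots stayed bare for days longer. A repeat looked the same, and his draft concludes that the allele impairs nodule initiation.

The draft can say only that primordia were delayed with 1021. This strain serves A17 relatively poorly, and such a partner can make a weak allele seem to fail earlier, concealing later roles of the gene. Punctual controls do not exclude this, and repeating the pairing reproduces it.

The essential addition is a highly compatible partner. Inoculate both genotypes side by side with 1021 and S. medicae WSM419 at equal density, including a null allele if available. Using lacZ-marked bacteria, score curling and infection threads near day 3. Tally primordia, white nodules and pink nodules near days 4, 10 and 18. Compare mutant with wild type within each strain, then test the genotype-by-strain interaction.

To catch later faults, measure acetylene reduction at three weeks, section pink WSM419 nodules at four, and weigh dried shoots at eight.

Assign defects shared by both strains to the allele under these conditions, and label the others strain-dependent. Evidence for this effect is narrow, so only his own comparison will show how much it matters here.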